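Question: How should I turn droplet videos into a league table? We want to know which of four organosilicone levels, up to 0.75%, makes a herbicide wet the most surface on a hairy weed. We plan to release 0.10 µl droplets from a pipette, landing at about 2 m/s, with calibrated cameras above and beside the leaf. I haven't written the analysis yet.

Best answer: Your table will need some allowance for droplet size, and the customary one divides spread width by filmed width before impact. That takes the yardstick from the very samples being compared. Such corrections work only if the yardstick stays proportional to what it represents. Otherwise they add a trend of their own. In RNA sequencing, for instance, scaling every gene by a sample's total reads can create correlations between genes whose counts don't keep pace with that total.

For you, filmed width would represent the amount of liquid. But pipetting surfactant solutions can trap air, apparently more often as concentration rises, and air adds width without adding liquid. Your strongest mix could wet the most leaf and still get the lowest spreading factor.

Build the table from wetted area instead. Keep liquid volume and release height equal, and measure each footprint, A, with the overhead camera at one time after settling. If you want a dimensionless column, divide √(4A/π) by the diameter calculated from volume, which is 0.576 mm for 0.10 µl. Use the side camera to look for bubbles, and flag droplets that exceed this diameter by more than the scatter among surfactant-free controls. Then repeat the area ranking without them, since bubbly droplets can burst and cover extra leaf.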